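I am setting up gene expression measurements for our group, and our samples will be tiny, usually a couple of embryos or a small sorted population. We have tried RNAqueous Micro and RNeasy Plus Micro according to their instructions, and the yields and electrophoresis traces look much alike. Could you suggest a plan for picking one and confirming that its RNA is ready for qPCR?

Those traces can hide genomic DNA, which inflates apparent expression. Make RNeasy Plus Micro your default, because its gDNA Eliminator column alone clears almost everything from small samples. RNAqueous's included DNase falls short, and even digesting twice may leave some.

Since the evidence is slim, verify this yourself. Amplify 2 ng of RNA without reverse transcription, beside template-free controls, for both a multicopy repeat and an ordinary gene using DNA-compatible primers. The repeat reveals residue too scarce for the gene assay. Weak repeat amplification alone is acceptable. If both amplify, add heat-labile double-strand-specific DNase and repeat the check.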